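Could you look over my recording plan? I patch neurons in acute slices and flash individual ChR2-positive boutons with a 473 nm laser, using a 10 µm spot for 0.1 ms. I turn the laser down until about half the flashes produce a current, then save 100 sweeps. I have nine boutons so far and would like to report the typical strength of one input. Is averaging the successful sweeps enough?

It may not be. Barely effective light on a bouton can evoke late, jittery, miniature-sized currents, around 40% of the full response, even after you discard failures.

For every bouton, step the pulse energy upward, taking 80–100 sweeps per level. Plot success amplitude, failures, latency and jitter. Take your average at the lowest energy where amplitude and failures have leveled off and timing is precise. Rely on the small spot for isolation, verifying that responses disappear about one diameter away. Not every lab sees this effect, so check your plots for it.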